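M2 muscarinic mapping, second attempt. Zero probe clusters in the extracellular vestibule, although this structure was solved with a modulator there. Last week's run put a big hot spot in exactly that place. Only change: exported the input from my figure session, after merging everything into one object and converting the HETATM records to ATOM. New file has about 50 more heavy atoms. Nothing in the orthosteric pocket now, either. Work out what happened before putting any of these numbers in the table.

I almost certainly left the ligands in. FTMap normally strips HETATM records, but I relabelled them as ATOM, so they were probably treated as protein and blocked both pockets. If this is 4MQT, iperoxo plus LY2119620 would account for roughly 50 extra heavy atoms.

To confirm, I'll list the nonstandard residue names in the new file and compare it with last week's input. If the extras aren't ligands, I'll look at what else the merge put into those pockets.

Then I'll export just the receptor chain from a fresh download, check that the atom count matches last week's and rerun, expecting the vestibule hot spot back. Today's numbers stay out of the table, including the other sites, since displaced probes will have inflated them. Mapping inputs stay separate from figure sessions from now on.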